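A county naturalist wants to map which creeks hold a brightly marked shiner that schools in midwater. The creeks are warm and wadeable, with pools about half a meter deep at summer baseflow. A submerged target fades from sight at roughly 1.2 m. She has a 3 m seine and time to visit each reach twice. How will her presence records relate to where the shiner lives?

A record requires both presence and detection. With per-visit detection p, two independent visits miss an occupied reach with probability (1 − p)².

For open-water minnows, snorkeling often gives two to three times the detections of a small seine. Illustratively, raising p from 0.3 to 0.7 cuts misses from 49% to 9%. Haze lowers p for both methods, while depth, up to about 0.4 m, helps only snorkeling.

She should therefore snorkel, even at 1.2 m visibility, moving upstream about 2 m per minute. Evidence covers few species, so she should check some reaches by seining afterward.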